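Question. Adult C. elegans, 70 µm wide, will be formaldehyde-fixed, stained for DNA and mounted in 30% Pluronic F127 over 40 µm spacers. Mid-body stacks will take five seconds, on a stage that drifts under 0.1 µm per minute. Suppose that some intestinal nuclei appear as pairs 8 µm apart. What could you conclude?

Model answer. Stage drift is the obvious worry, but it is far too slow to duplicate a nucleus.

The specimen also sits in a narrow gap, and details of contact can have outsized mechanical effects. A cell's tension signal, for instance, can rise after a pyramidal probe withdraws, yet stay level after a cylindrical one. Living adults in this gel can move about 120 µm per stack uncompressed and 24 µm over these spacers, enough to record one nucleus twice. Reaching 1–2 µm takes 30 µm spacers, well tolerated briefly, though labs' results differ and live mounts need a time-lapse check.

That movement requires working muscles, however, and these animals are fixed. Keep the mount, and score the pairs as real structures in the specimen.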